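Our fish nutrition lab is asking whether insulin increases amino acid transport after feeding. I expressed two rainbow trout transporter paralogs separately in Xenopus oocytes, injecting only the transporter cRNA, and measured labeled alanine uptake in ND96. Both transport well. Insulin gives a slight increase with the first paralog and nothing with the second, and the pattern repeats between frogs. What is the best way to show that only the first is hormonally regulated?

Insulin responses driven by the oocyte's native receptor depend strongly on external potassium. The 2 mM in ND96 can make a severalfold effect look like nothing, frog after frog, so your second paralog could even prove the stronger responder. Retest without K⁺ before drawing that conclusion.

1. Prepare 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4. The extra NaCl keeps it isotonic. Check that both paralogs work in it, because this approach is unsuitable for a carrier that requires external K⁺.
2. Let the proteins express in ND96, then rinse and keep K⁺ out during both hormone exposure and uptake. Try a 30-minute pretreatment with 50 nM to 1 μM insulin and a 60-minute uptake at 25°C. Shorten the uptake if stimulated oocytes stop accumulating alanine linearly.
3. Repeat your ND96 assay on the same batch, with separate untreated and water-injected controls for each solution.
4. Subtract background to obtain basal uptake B and stimulated uptake S. Report S − B as well as S/B, naming the buffer. Potassium removal can move one paralog's baseline more than the other's, so different ratios may conceal equal gains.
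5. Blot for phospho-Akt and phospho-ERK before believing any remaining negative. Test PI3K dependence with 50 μM LY294002, also given alone because it can depress resting uptake.
6. Use urate uptake by OAT10 and OAT4, preloaded with counter-anions, as your positive and negative references, respectively.

The evidence for this approach comes mainly from urate transporters, so your paired buffers are the test of whether it extends to alanine. The mechanism is also unsettled, and measuring voltage and phospho-Akt in both solutions would help distinguish electrical effects from stronger signaling. A response in this artificial medium shows that a paralog can be regulated, without establishing which responds more in a fed trout.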